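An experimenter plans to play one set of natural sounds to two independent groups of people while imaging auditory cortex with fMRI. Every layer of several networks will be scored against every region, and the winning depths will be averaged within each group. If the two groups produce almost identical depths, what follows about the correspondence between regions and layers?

Concluding that each region has its own definite layer would be premature. Each group's depth equals the scoring metric's population answer plus sampling error. Subtracting one group from the other cancels that answer, hiding any dependence on the metric. That dependence is substantial in auditory fMRI, where regression and representational similarity analysis each replicate closely but agree weakly.

To expose it, use both. Correlate depths across network-region pairs between groups, then between metrics. If between-metric agreement is well below both reliabilities, treat exact layers as metric-specific and keep the regional ordering common to both.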